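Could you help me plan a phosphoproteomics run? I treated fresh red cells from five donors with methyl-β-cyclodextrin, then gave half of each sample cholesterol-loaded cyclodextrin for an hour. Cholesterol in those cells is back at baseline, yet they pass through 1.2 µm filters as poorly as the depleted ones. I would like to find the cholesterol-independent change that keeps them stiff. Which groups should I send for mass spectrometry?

Data like yours can arise because depletion erases cholesterol-enriched domains, and reloading replaces the lipid without rebuilding those at the rim. An extract cannot reveal this, so check before calling anything cholesterol-independent.

1. Take fresh untreated, depleted and reloaded cells from each donor.
2. Clear the cholesterol probe mCherry-D4, in medium with 1 mg/mL albumin, at 20,000 g for 10 minutes.
3. Label live cells in suspension at 0.55 µM for 25 minutes at 20 °C, then wash gently.
4. Attach to poly-L-lysine for four minutes, change the medium, allow four minutes of spreading, and take confocal images immediately.
5. Count rim and central domains per cell face.

Recovery is complete only if content, counts and the rim's share of domains all match untreated values, within tolerances set beforehand from untreated replicates.

Then submit all three groups. If rim domains are missing while haemolysis, volume and shape are normal, describe reloaded versus untreated as equal cholesterol with different organization. Phosphorylation differences could still depend on cholesterol, although it is unproven that these domains control deformability.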